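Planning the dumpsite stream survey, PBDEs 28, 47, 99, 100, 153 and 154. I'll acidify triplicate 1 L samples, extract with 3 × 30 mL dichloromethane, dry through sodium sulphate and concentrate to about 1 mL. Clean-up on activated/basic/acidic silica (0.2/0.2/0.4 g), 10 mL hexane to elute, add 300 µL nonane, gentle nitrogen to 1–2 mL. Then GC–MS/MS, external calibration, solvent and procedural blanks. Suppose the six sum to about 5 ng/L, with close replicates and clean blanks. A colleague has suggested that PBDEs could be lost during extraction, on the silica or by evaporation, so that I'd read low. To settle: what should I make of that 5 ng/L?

Each of your colleague's three routes can be sized roughly. Dichloromethane dissolves in water to about 13 mL per litre, so your first 30 mL will return only about half its volume, but the next two meet saturated water. With partition coefficients of roughly a million, even 15 mL strips essentially all the dissolved PBDE. Particle-bound material extracts more slowly and could cost you some recovery in turbid water, so shake thoroughly, break any emulsions and rinse the bottle with the solvent.

The 0.8 g of silica holds roughly 1 mL of liquid, so 10 mL of hexane is about ten column volumes, which should elute these weakly retained, acid-stable compounds. The acid layer could run out, but it should handle roughly ten milligrams or more of extractable matter, against perhaps a few milligrams from a litre of stream water. Oily leachate could darken it throughout, though that would mainly give a dirty extract. Residual dichloromethane would likewise speed elution rather than retain PBDEs.

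Evaporation is the weakest candidate. Even BDE-28 is many orders of magnitude less volatile than hexane, and you stop at 1–2 mL with nonane present, well short of dryness.

Close replicates and clean blanks don't measure recovery, and external calibration won't correct it. Still, I would expect ordinary handling losses of roughly 10–30%, which would make a measured 5 ng/L about 5.5–7. A severalfold underestimate would need most of the analyte to disappear, and none of these steps is likely to do that.

I would take the result as real and report about 5 ng/L for the six congeners, uncorrected for recovery. Measure the final volume accurately and check each congener against its quantification limit, since they will average only 0.4–0.8 pg/µL. A surrogate added before extraction would document the recovery, but the method needs no redesign.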